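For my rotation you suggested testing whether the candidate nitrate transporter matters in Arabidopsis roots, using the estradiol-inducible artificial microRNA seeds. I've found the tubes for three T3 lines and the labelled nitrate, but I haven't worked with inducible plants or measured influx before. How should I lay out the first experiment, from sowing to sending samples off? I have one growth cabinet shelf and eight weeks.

Start by finding the two lines with the best knockdown, then measure influx in those.

- In week 1, sterilise all three lines and wild type (or empty vector), stratify for two days, and sow on vertical plates with 1 mM nitrate as the nitrogen source. Grow at 22°C in long days.
- In weeks 2 and 3, transfer week-old seedlings to 10 µM estradiol or matched DMSO. Check root transcript by qPCR after 48 hours, aiming for at least 70% knockdown.
- In weeks 4 and 5, grow the best two lines and the control, inducing at day ten for three days. Use five plates per genotype and treatment, pooling about twenty roots per plate.
- To measure influx, rinse roots for one minute in 0.1 mM CaSO4, label for five minutes in medium with 0.2 mM 15N-nitrate, then rinse again. Use 5 mM if the candidate is low-affinity.
- Dry roots at 70°C for two days and weigh into tin capsules, typically about 1 mg. Include unlabelled roots for natural abundance.

Label at the same time of day throughout, and keep weeks 6 to 8 for a repeat. Look for an estradiol-dependent drop in both lines but not the control. Also check that each line on DMSO matches the control for transcript and influx per gram of root, since leaky microRNA expression can lower both treatments and hide an effect. Book the isotope facility now, confirming sample mass, acceptable enrichment and turnaround.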